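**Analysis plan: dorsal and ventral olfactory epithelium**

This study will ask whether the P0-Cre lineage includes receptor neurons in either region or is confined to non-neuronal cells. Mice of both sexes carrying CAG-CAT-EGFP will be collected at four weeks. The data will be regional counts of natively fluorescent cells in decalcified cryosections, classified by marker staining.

We will add a ROSA26-lacZ cohort and count OMP-positive cell bodies with tyramide-amplified β-galactosidase staining above Cre-negative background, across many patches. This reveals at least some neurons that native EGFP misses, although the reason is undetermined.

Given disagreement among laboratories, we will also compare native and amplified GFP on adjacent sections. Early ubiquitous Cre controls will validate expression only. Any late-acting driver will require stage-matched recombination testing and the ROSA26 comparison. Neither region will be classed as lacking labelled neurons until both reporters are scored.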